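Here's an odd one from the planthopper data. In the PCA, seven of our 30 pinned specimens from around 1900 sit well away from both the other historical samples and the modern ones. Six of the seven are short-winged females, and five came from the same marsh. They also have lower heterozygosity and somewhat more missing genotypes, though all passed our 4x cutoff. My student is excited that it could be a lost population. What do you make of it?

I'd bet on a data quality effect before a lost population. Near 4x, heterozygotes are often called as homozygotes, and lower heterozygosity, extra missingness and PCA displacement are just what poorer libraries produce. Specimens from one marsh may share a collector and preservation history, so that association doesn't settle it. Short-winged females also tend to be stout, and in tiny pinned insects bulkier bodies can give poorer libraries, possibly because they decay longer before drying. Evidence for that is mixed, so check whether your females have poorer autosomal coverage than males collected with them.

First plot the PC scores against depth, fragment length, terminal damage, body size and library batch. Then downsample several good historical specimens to match the seven, shortening reads if needed, and rerun the pipeline. If they join the outliers, you have your answer. Redo the PCA with genotype likelihoods in PCAngsd, or one random read per site, using autosomal transversions to remove deamination and sex chromosome effects.

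The next possibility is another species. Short-winged female planthoppers can be very hard to identify, and mapping a relative to your reference can also increase missingness and distort heterozygosity. Recover COI from the existing reads, compare it with reliably identified males, and have a specialist examine the vouchers, especially the seventh if it is male. This is cheap enough to do straight away.

If they are conspecific and still separate at matched quality, check for close relatives and rerun with one per family. A cluster surviving all that would make an isolated population credible, and your student should then look for more material from that marsh, including males.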